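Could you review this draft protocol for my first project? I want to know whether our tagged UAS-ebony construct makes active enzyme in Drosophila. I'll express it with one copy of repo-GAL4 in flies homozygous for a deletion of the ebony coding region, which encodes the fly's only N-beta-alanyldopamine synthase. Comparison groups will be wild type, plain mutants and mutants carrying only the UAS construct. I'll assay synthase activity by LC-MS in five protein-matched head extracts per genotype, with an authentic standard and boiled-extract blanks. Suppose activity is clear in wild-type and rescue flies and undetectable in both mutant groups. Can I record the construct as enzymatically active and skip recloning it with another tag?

What matters is whether anything other than your tagged protein could produce N-beta-alanyldopamine in the rescue extracts. The driver deserves a look first, because repo-GAL4 and ebony are both on the third chromosome, so an ordinary driver chromosome could bring in a working ebony allele. Your flies are homozygous for the coding deletion, however, which excludes that. You have no driver-only mutant group, but although GAL4 or its insertion might alter glial physiology, neither can restore a deleted gene, and there is no second synthase to induce.

The extract could carry product made before the assay, or contain a compound with a similar mass. Boiled blanks account for carried-over product and nonenzymatic formation, while the authentic standard establishes the peak's identity. Undetectable activity in both mutant groups also argues against other enzymes, associated microbes or assay reagents generating the signal. The UAS-only result further shows that the insertion does not supply measurable activity without the driver.

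The tag could change the enzyme's stability, location or turnover rate, and strong GAL4-driven expression could conceal a partial loss of efficiency. That would matter if you were claiming wild-type kinetics or normal function in the animal, but you are asking only whether the construct makes active enzyme. Even if some of the tag were cleaved off, the activity would still come from your construct. The flies may also stay dark, since glial expression isn't expected to restore cuticle pigmentation, and that would not contradict the assay.

With clear activity across five protein-matched extracts and those negative controls, the risk of a false positive is negligible. Run the protocol as drafted and, if you get that result, record the construct as enzymatically active and skip the recloning.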